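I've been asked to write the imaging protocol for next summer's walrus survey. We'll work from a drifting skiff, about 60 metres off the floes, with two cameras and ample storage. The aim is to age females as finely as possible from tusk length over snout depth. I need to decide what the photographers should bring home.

Neither camera nor subject will hold still, so I won't know the angle between them. Any length seen obliquely is compressed, and mild obliqueness looks much like none. Averaging over animals won't remove an error that keeps the same sign.

For us that means short tusks. A true ratio of 0.70, seen 25 degrees off, gives 0.63, under the side-view cutoff of 0.66. I'd record a 4–5-year-old as three, and similar slips would drain the adult classes.

I therefore can't just ask for one nice profile each, since those will skew young too. I'll ask for video or bursts spanning 40 seconds either side of the frame used to pick animals at random. Scorers must compare frames every time and measure the most perpendicular tusk. Where only one still exists, I'll use 0–2, 3–5 or 6+ years and record that the age may be low.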